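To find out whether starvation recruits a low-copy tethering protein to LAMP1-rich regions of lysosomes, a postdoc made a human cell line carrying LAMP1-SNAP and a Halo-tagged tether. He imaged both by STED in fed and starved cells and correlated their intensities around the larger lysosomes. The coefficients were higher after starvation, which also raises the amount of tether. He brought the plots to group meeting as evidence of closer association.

Reporting closer association could mistake better detection for a change in arrangement. A scarce, partly labelled protein appears in STED as chance dots, and that noise pulls r towards zero. More tether means relatively less noise, so r can rise with no rearrangement.

He should reassign the labels. LAMP1 defines the membrane, so it should carry Halo, which usually labels more densely than SNAP, and be imaged by STED with silicon rhodamine. The tether should carry GFP and be recorded confocally beforehand, pooling more molecules per spot. After checking registration, he should trace each STED outline, sample both channels along it, and calculate Pearson's r. He should report the values alongside tether intensity, compare them with circularly shifted profiles, and match lysosome sizes between conditions.

The advantage of GFP is a judgement from signal quality, so he should first check that fed cells give usable profiles. The answer holds only at about 250 nm resolution, and his existing images remain useful for showing that the tether reaches the membrane.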